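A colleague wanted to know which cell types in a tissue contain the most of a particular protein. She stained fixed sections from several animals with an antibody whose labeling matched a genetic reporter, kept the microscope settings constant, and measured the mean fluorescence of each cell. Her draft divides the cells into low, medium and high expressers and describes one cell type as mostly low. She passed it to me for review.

The reporter match shows which cells are positive, but it does not validate their ranking. Fixation or binding partners may hide an epitope more in one cell type, making it dim in every animal despite plentiful protein. I recommended co-staining with an antibody from another host, preferably against a different epitope, then grouping the same cells separately with each. She can keep her conclusion if both show the same direction and their disagreement is small relative to the effect. Until then, she should write "less intensely labeled with this antibody" and name the reagent.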